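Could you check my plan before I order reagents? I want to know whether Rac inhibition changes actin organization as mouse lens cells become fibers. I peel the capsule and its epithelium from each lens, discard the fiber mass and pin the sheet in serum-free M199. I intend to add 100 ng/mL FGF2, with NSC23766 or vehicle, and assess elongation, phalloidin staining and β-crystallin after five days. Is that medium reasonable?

Yes, go ahead with 100 ng/mL. That dose would be a concern if you were maintaining intact mouse lenses for a day. Their existing equatorial fibers need only about 1 ng/mL, and higher doses suppress basal protrusions and crowd the tips. You discard the fiber mass and ask epithelial cells to differentiate, which requires the usual high dose.

Give both treatment groups the same FGF2 and solvent concentrations, and include explants without FGF2 as an undifferentiated reference. Check that the cells tolerate your inhibitor dose, then score them as planned.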